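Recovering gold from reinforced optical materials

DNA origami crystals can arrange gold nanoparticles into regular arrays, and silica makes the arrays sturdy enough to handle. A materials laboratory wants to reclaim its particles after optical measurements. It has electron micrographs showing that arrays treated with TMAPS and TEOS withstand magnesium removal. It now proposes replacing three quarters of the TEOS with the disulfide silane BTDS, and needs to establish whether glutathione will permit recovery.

A recoverable array should be coated without any TEOS. Partial replacement seems to offer both strength and reversibility, but a shell need not reflect the proportions supplied. TEOS is thought to form a continuous, permanent network while the larger BTDS is still reacting slowly. Even when heavily outnumbered, it can leave the gold locked in a structure that glutathione cannot open.

Using BTDS alone requires a generous dose. Start with 40 µL of crystals containing 30 nM origami monomers. Dilute TMAPS 1:9 in methanol, add 0.75 µL, and shake at 4°C for 30 minutes. Follow with about 1.9 µL of BTDS straight from the bottle. Raise the temperature in stages over about eight hours until it reaches room temperature, and continue shaking overnight.

Protection and reversibility must then be established separately. Expose one portion to fresh 10 mM glutathione for three hours, while a second rests in buffer. Wash both and soak them for at least three hours in magnesium-free Tris-acetate-EDTA, doing the same with uncoated and TEOS-coated arrays. Examine all four by electron microscopy.

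The uncoated arrays should disperse and the TEOS arrays should persist, which validates the challenge. Unreduced BTDS arrays should also persist. If they do not, supply more BTDS and allow longer growth, since restoring TEOS risks making the shell permanent again. Reduced BTDS arrays should come apart. Judge this by loss of the lattice, because reduction can abolish protection while leaving over half the silicon behind.

The case against mixtures has been examined only narrowly, and not all laboratories find the same behavior. Gold-bearing arrays may differ too. Before committing valuable particles, run this test on a small batch of the BTDS coating and of any blend under consideration.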